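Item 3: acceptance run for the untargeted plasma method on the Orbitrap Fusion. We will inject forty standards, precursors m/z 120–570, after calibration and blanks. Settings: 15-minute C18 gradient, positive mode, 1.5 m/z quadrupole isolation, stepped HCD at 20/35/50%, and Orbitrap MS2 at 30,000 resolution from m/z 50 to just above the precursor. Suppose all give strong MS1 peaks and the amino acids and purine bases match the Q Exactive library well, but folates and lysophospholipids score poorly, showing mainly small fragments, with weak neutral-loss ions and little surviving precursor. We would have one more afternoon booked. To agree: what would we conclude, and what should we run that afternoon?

An MS2 spectrum records the ions that were formed, then held, transferred and detected. Reading small fragments and little precursor as excessive collision energy assumes that the larger ions would have reached the Orbitrap had they survived. I need to see whether anything here shows that.

Strong MS1 peaks argue against poor ionisation or missing standards, and calibration and the good matches make a general mass error unlikely. A 1.5 m/z isolation window is ordinary and wouldn't selectively remove large fragments. Excess energy remains plausible, since normalised settings don't transfer exactly between a Fusion and a Q Exactive. Folates cleave readily and choline lysolipids naturally give a dominant m/z 184, although the library should already reflect that chemistry.

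But the failures also sort by mass. Amino acids and purine bases sit around m/z 120–210, while folates and lysophospholipids sit around 440–570. Every scan starts at 50, and that lower limit influences the RF settings used to trap and transfer ions. Settings that accommodate very light ions confine heavy ones less well, although results from different labs are mixed on how much this matters on a Fusion. The successful compounds span only about two to four times the first mass, whereas the failures span nine to eleven times it. Their precursors and neutral-loss ions lie just where transmission could fall away. The MS1 scans use a different range, so they don't exclude this, and an afternoon spent only lowering energy could tune the chemistry to compensate for a transmission loss.

I would provisionally conclude that the wide scan range is losing heavy ions, and withhold acceptance for the larger compounds. That afternoon, I would rerun the failing standards with first masses of 50 and about 150, each at the original and a reduced energy, comparing absolute intensities and scoring over the shared range. If the heavy ions return on raising the first mass at unchanged energy, adopt a precursor-dependent first mass, retaining 50 for small metabolites. If only reduced energy restores the matches, keep the range and lower the energy. If both help, adopt both.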